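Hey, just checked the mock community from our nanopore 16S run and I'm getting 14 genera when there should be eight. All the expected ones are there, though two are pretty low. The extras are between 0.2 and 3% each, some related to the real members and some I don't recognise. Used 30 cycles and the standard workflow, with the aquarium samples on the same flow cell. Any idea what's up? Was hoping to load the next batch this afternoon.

Most likely the related extras are misclassified reads, since nanopore errors push some into neighbouring genera. The unfamiliar ones could be barcode cross-talk from the aquarium samples or contamination, particularly any near 3%.

You can check before this afternoon. Map the mock reads to the supplier's reference sequences with minimap2. Extras that align end to end at the same identity as the other reads are misclassifications, which Emu should reduce. Reads that switch between two members are chimeras. BLAST a few that fit poorly and look for those genera in your other barcodes. If they're abundant in the aquarium samples, demultiplex again requiring barcodes at both ends, keeping reads of about 1,300 to 1,700 bases. Extras that survive suggest carryover during preparation, while Ralstonia or Bradyrhizobium, especially in a blank, suggests reagents.

The two low members probably reflect primer mismatch or, with a whole-cell mock, poor lysis. Compare against the expected 16S proportions, and bead-beat harder if both are Gram-positive.

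If the extras largely disappear on reanalysis, go ahead and load. If they persist or the blank shares them, redo the PCR with fresh reagents, about 25 cycles, a blank and the mock. If you're reusing the flow cell, wash it and use different barcodes.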